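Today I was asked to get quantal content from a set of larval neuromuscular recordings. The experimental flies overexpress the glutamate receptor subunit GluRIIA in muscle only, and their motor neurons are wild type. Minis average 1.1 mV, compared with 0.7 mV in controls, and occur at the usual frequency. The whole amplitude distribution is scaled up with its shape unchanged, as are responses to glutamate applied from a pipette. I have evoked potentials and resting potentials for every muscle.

Large minis would worry me at a hyperexcitable terminal, where they may contain several vesicles even in TTX. There I would measure the first evoked peak in low calcium. Here the neurons are normal and applied glutamate shows the same enlargement, so the muscle simply responds more to each vesicle.

I will use each muscle's mean mini as q and calculate m = V/[q(1 − V/D)], with V the mean evoked potential and D the reversal potential minus the resting potential. The existing recordings are enough.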